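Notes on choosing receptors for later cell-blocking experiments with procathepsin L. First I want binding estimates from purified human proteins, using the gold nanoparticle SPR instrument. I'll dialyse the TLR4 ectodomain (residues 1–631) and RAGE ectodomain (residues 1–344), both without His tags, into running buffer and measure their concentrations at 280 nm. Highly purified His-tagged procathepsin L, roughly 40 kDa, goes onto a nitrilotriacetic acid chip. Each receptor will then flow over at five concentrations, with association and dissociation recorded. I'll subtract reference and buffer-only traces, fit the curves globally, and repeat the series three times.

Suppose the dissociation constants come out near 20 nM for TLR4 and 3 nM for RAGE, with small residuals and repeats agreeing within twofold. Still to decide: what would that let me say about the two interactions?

Nickel capture and simple kinetic fitting were developed for well-behaved soluble proteins. They assume that only the tagged partner binds the metal and that the flowing partner binds as a monomer.

Human TLR4 challenges the first assumption because its ectodomain has surface histidines that coordinate nickel even without a tag. Subtraction need not cancel this: a nickel-free reference misses the binding, while an empty nickel-loaded reference can overcorrect. However, a few native histidines would generally bind chelated nickel much more weakly than 20 nM. Some distortion is more plausible than an entirely false interaction, and injecting TLR4 over nickel-loaded surface alone would show its size.

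RAGE challenges the second assumption because its ectodomain can self-associate. Oligomers bridging neighbouring procathepsin L molecules would dissociate slowly, even with reproducible, tidy fits. Nanomolar concentrations and the absence of a dimerising fusion favour monomers, so avidity is unlikely to explain the whole sevenfold difference, although it could contribute. Repeating at lower capture density would test this.

The likeliest reading is that procathepsin L binds both ectodomains directly, with apparent dissociation constants near 20 and 3 nM, and binds RAGE several times more tightly under these conditions. The difference exceeds the repeat variation, but the exact ratio is approximate. It does not establish which receptor signals in cells, where abundance and partners such as MD-2 and CD14 matter. Both receptors should go forward, blocked separately and together.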